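An hour after certain proteins condense into droplets, arginine can dissolve them fairly readily. By the next day they are more stubborn, although nothing has been added, because the droplets have continued to mature. Material that remains free to rearrange may no longer be in its original state when tested.

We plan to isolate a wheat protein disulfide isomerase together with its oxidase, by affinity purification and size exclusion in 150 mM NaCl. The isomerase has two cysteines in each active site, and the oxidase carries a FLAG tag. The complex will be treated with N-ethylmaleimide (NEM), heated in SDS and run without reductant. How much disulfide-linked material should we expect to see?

A route to rearrangement may stay open during this workup, and any such route trades the starting species for its successors. The linked complex matches the young droplet, and separated partners match the aged one. Here, though, change would probably be set off by unfolding, so speed alone is unlikely to prevent it.

In the human complex, the active site's second, resolving cysteine seems to escape NEM through burial and then break the link. Suspect a deceptively weak linked band in wheat too, although its size cannot be predicted. Check before calling the association noncovalent:

1. Establish the purified partners' molar ratio on a reducing gel.
2. Change each site's resolving cysteine to alanine in separate constructs.
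3. Block wild-type and mutant complexes with 20 mM NEM for 10 minutes at room temperature, then denature and run them together.
4. Accept only mutant complexes that migrate like the wild type. Much greater linkage would implicate the missing cysteine.
5. Give wild-type linkage as a minimum, accompanied by the ratio and mutant values.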